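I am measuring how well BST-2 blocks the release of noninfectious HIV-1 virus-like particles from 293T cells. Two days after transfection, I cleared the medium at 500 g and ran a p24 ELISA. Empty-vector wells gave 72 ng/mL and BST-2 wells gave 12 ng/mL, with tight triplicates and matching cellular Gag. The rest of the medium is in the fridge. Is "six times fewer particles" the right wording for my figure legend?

Your readings arise from particles plus free p24. BST-2 tethers particles, so free antigen may dominate what still escapes. Sixfold is therefore a probable lower bound, and the particle effect could be roughly 20–40-fold. Findings vary between laboratories, so test your own medium.

Save an input aliquot, then spin equal volumes at 23,000 g for three hours. Assay input, pellet and supernatant, checking that the last two amounts sum to the first. Report control pellet p24 divided by BST-2 pellet p24. Until then, write "sixfold less supernatant p24."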